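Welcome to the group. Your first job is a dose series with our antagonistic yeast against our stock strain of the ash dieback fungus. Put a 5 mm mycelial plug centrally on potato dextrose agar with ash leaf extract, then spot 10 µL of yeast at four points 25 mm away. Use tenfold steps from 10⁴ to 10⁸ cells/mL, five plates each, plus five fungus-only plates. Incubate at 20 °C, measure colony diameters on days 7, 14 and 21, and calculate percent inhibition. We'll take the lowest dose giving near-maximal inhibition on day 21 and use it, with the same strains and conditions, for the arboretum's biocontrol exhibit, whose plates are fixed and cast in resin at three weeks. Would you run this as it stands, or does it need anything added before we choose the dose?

The yeast plates receive four drops of liquid that the fungus-only plates do not, so a carrier control is the first candidate for addition. However, 40 µL is tiny beside a typical 20 mL of agar, and the drops will soak in well before the fungus approaches them. A carrier effect is unlikely, and the exhibit plates will receive the same preparation anyway.

The yeast also consumes nutrients, occupies space and may change the pH or metabolize components of the leaf extract. Any of these could slow the fungus without a specific antifungal compound being involved. That would matter for a claim about mechanism or protection of trees, but competition is a legitimate form of antagonism, and the exhibit uses the same strains, medium and temperature. Whatever restrains the fungus in the trial should restrain it there too, so killed yeast or filtrate controls would not change the choice.

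The untreated colonies could reach the dish wall while treated ones still have room, which would understate inhibition on day 21. This fungus generally grows slowly, though, and the earlier readings would help reveal such a ceiling. All doses also share one control value, so their order would be unaffected. Treated colonies may become less circular than the controls, but the spot geometry is identical across doses, leaving consistently measured diameters comparable.

Finally, the spots start with roughly 100 to one million cells, and growth may narrow those differences enough to flatten the dose response. That would still be a usable result, because a low starting dose that catches up and inhibits equally well is exactly what is being sought. Whether the fungus would later break through is irrelevant, since the display plates are fixed at the same age at which the dose is judged.

The trial is effectively a rehearsal of the exhibit, with enough replication to reveal visible differences. With high confidence, it should be run as it stands.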